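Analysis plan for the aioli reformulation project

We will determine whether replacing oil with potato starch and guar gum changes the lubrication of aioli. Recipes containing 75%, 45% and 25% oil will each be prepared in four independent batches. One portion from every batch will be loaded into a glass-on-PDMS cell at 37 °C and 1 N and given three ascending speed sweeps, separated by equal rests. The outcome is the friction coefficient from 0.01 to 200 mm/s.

All sweeps, including the first, will be retained and analyzed separately, because each leaves the aioli in a more worked state. For every recipe, speed and sweep number, we will calculate the mean and standard deviation across the four fresh loadings. Recipes will be compared only at matching sweep numbers, with sweep 1 representing nearly intact aioli. Friction may decline more in the thickened recipes, so excluding that sweep as running-in could conceal most of the effect of oil replacement. Sweeps will be pooled only if they agree within replicate scatter for all recipes.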